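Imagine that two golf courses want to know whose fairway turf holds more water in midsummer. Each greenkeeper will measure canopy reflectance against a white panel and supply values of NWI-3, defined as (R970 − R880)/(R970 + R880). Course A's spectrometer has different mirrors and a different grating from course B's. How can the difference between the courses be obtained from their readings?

Model each reading as turf value plus setup offset plus noise. Subtracting course means then leaves the turf difference plus d, the difference between offsets, which panels may not remove. Such an offset is known in wheat, from a passing report, so turf needs its own check.

When both setups, operated normally, read identical wet and dry patches simultaneously, the turf term cancels. Thus mean(B − A) estimates d. If differences are negligible, compare directly. If they are steady and matter, try subtracting d from B, verifying on other patches. Without agreement or a verified correction, compare only within each course.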